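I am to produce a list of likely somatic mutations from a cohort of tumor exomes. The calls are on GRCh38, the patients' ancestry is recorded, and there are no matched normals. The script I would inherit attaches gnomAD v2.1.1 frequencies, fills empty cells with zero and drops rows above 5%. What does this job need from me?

Before anything else, I should normalize the calls and reannotate with gnomAD v4.0 or later, which is native to GRCh38. The older annotation can miss very common alleles on this build, so an ordinary polymorphism could head my mutation list. The zero filling has to go too. An empty cell might mean uncovered, uncalled or represented differently, and I can't read it as rare.

I'll keep the 5% cutoff, but trigger it on the matching ancestry in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel. I expect that to remove only modestly more than current exomes alone.

Can I call everything newly removed germline? No, because some could be artifacts listed as common, and a shorter list isn't proven to be more accurate. The script should therefore tag rows, keep them recoverable and spare known somatic hotspots.

Rare inherited variants will still get through. I'll mark a candidate as possibly germline when over half its carriers have allele fractions of 40–60%, and I'll look up the most recurrent survivors before handing anything over.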